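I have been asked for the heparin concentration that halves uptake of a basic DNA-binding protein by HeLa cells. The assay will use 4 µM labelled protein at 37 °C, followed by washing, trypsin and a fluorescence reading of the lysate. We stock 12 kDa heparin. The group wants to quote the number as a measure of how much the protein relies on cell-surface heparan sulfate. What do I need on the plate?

Each reading will be the net result of whatever heparin does to the protein, and that can include helping it accumulate. In CHO cells at 37 °C, one cationic protein gives up to five times its normal signal with a little long-chain heparin, yet almost none with plenty. A falling sigmoid forced through such a hump would give me a misleading number.

I can't calculate my way to the direction, because a different cationic peptide is inhibited even at roughly 20 molecules per chain. For HeLa, I have to look.

I'll include zero heparin and 25, 8, 3 and 1 proteins per chain, which here means about 2, 6, 16 and 48 µg/mL, and go higher if nothing inhibits. Any rise needs confocal imaging with surface fluorescence quenched before I call it entry.

Reliance on heparan sulfate needs its own comparison, between untreated and heparinase-treated cells without heparin. I'll add those wells, plot the whole series before fitting, and then space extra doses around wherever the signal falls through half the heparin-free value.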